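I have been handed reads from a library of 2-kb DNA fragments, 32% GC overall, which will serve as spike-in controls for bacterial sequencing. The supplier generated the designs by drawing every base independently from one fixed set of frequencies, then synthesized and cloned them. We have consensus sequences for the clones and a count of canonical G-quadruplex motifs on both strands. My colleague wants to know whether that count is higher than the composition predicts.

Would broad shuffling mislead me? It does when DNA contains G-rich patches, as low-GC genomes often do over a kilobase or more, because mixing them away depresses the expected count. These fragments, however, were drawn with identical base probabilities at every position. Their only unevenness is sampling noise, which shuffling reproduces, so windowing would add nothing.

I will use the ordinary test: shuffle each whole fragment with dinucleotides preserved, make 1,000 such libraries, and scan both strands. My p-value is (1 + libraries with at least the observed count)/1,001.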